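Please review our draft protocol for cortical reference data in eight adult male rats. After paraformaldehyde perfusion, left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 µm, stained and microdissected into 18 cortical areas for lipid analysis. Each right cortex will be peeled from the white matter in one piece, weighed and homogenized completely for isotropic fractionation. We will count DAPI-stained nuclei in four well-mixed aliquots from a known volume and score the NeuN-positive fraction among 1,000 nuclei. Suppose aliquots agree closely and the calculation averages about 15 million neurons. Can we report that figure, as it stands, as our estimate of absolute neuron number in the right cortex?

Let's follow the tissue that produces the number. Gelatin embedding, sectioning and microdissection could all lose material, but they happen only to the left hemisphere. The right cortex is homogenized whole, so we have no regional sampling or extrapolation between sides. Shrinkage does not matter either, because we multiply nuclear concentration by a known suspension volume.

Next comes counting error. If about 40% of nuclei are NeuN-positive, scoring 1,000 gives a standard error of 1.5 percentage points, or about 4% of the neuron count. A few hundred nuclei in each of four aliquots would add about 3%. Together that is roughly 5% per rat and under 2% on the mean of eight, or some 0.3 million neurons, before biological variation.

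Agreement among aliquots cannot reveal a bias they all share, so we should size those separately. Adhering white matter adds mostly glial nuclei, raising the total and lowering the NeuN fraction in compensation. Leaving 20 µm of grey matter behind across a cortex nearly 2 mm thick would cost only about 1%. Fixed nuclei withstand homogenization well, and complete dissociation leaves no tissue fragments to hide them. A stray 50 µl from a suspension of 10 ml would be just 0.5%. NeuN misses some neuronal types, but the prominent exceptions, such as Purkinje and mitral cells, lie outside the cortex. Prolonged fixation can weaken its staining, but nothing here calls for that.

Finally, we can check the scale. One rat cortex weighs a few hundred milligrams and holds several tens of thousands of neurons per milligram, so 15 million is a sensible total.

We see little risk of a bias large enough to mislead. We can go ahead as drafted and report about 15 million as our estimate of absolute neuron number in the right cortex, with the usual spread across animals.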